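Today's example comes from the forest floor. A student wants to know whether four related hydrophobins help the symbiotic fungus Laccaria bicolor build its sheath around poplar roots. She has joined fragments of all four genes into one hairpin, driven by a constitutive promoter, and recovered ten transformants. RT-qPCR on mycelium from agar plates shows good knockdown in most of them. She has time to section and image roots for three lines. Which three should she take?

Knockdown depends on where the fungus is growing. Even with a constitutive promoter, a gene silenced on agar can escape in a host, or climb above wild-type levels. So before choosing, she should put her candidates on poplar and measure all four transcripts in early and established colonization, normalized to fungus-specific references and compared with wild type on equally old roots. Then she ranks the lines gene by gene, because averaging hides escapes. The evidence comes from a few pathogens, so those root samples are also her check on whether a symbiont behaves similarly.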